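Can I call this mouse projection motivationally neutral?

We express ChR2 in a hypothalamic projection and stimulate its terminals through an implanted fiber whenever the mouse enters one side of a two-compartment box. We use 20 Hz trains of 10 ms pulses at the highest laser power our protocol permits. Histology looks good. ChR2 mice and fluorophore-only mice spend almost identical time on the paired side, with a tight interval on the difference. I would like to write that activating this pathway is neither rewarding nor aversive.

Flat preference data can arise either because a pathway has little influence or because the chosen power misses the range where it has one. Strong drive may push membranes into a different state or recruit opposing feedback, and light can alter behavior by itself. A preference at low power can therefore fade, or become avoidance, at high power. Your tight interval describes one setting, and more mice would only sharpen that description.

Repeat at about 1, 5, 20 and 100 percent of your present power, measuring fiber output and estimating irradiance at the terminals. Keep the pulse train fixed, counterbalance the order, and run fluorophore-only mice at every level. For each power, subtract control time on the paired side from ChR2 time and give a confidence interval. Correct for multiple comparisons, test the group-by-power interaction allowing for repeated measures, and check movement. Confirm any effect in new mice.

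Evidence for such lost effects is limited, and your series will show whether it applies here. Meanwhile, write "no preference was detected at the power tested."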